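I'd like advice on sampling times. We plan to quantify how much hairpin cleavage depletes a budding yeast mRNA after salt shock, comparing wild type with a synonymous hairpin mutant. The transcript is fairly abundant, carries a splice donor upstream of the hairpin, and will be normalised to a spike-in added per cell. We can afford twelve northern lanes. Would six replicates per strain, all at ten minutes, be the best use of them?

Salt can shift the usual reference transcripts, but your spike-in avoids that problem.

The schedule rests on the mutant having lost one fate and gained none. Rewritten sequence can be recognised by a second pathway, however, and if that pathway varies with time, one snapshot can't represent it, however well replicated.

Your substitutions could create an acceptor for the upstream donor, probably directing RNA into spliceosome-mediated decay. This route can pause after salt shock and resume within an hour. The mutant might look fully protected at ten minutes, then lose RNA during longer exposure, so that later rescue understates cleavage even though cutting is blocked.

Establish that the synonymous allele hasn't traded one decay signal for another before buying precision. Check its sequence for new YAG acceptor motifs after pyrimidine runs, and look for added junctions by RT-PCR. Then spend the twelve lanes on a pilot with four strains: wild type, your mutant, a functional in-frame deletion at the hairpin tip, and your mutant with the donor disabled. Sample before salt, at ten minutes and at an hour, following full-length RNA and decay intermediates. If the substitution falls behind the deletion and the donor change restores it, add a donor-only control, and put your replicates into an allele without new junctions.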